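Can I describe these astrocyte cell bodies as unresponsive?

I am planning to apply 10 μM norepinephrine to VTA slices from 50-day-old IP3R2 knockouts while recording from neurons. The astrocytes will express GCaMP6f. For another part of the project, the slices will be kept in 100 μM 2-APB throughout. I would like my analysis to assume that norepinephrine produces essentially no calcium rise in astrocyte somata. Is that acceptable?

Yes, because of the 2-APB in your bath. At 100 μM, it essentially removes the somatic norepinephrine response that remains in these knockouts.

The assumption would be unsafe on genotype alone. Without the drug, most knockout somata in young adult VTA slices can produce a lasting rise that depends on stored calcium and reaches about a third of the height of wild-type oscillations. Under those conditions, you would compare amplitude, first-minute area and shape, since a count of responding cells conceals most of the deficit.

Labs also get different results on whether wild-type VTA somata respond in the first place. Check untreated wild-type slices from your own preparation before claiming that your conditions abolished a response. Your present assumption is narrower, as it requires only that the somata do not respond during these recordings.

Keep the drug present throughout, and word the statement so that it refers to knockout somata in 100 μM 2-APB. Go ahead and treat them as unresponsive to norepinephrine.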